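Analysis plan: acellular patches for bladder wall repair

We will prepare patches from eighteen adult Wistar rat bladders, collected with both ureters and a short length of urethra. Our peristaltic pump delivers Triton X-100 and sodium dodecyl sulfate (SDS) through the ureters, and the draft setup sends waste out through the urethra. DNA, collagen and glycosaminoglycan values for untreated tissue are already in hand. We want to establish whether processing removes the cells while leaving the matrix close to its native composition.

Cut the apex off every bladder before starting the pump, so that waste has a wide exit. A whole bladder emptying through its urethra fills up. Although that looks helpful for detergent penetration, expect two to three times more residual DNA, a thinner wall, and the loss of half or more of the collagen and glycosaminoglycans. Free drainage keeps both components near native levels.

Processing will follow this order.

1. Freeze the bladders at −80°C for at least 24 hours, then thaw at room temperature.
2. Remove the apex and connect both ureters using 26-gauge needles.
3. Pump at 3 ml/min without added backpressure. Clear or widen the opening whenever swelling or pooling appears.
4. Deliver 1% Triton X-100 for 6 hours, deionized water for 1 hour and 1% SDS for 2 hours.
5. Rinse with deionized water for 24 hours.

The first few organs will serve as a pilot, because support for this procedure is limited to rat bladders at one flow rate. We will compare DNA, collagen, glycosaminoglycans, DAPI staining and wall thickness with untreated tissue. Acceptance requires no visible nuclear material, with near-native matrix content and thickness.

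A thin wall that still contains nuclei will prompt a drainage check before any increase in detergent time. In a filled bladder, extra SDS removes little additional DNA at a heavy cost in glycosaminoglycans. Once outflow is free, we will adopt the shortest SDS exposure that clears nuclei, without assuming that Triton can replace it.

We will also measure water fraction and calculate dry-weight content as wet-weight content divided by (1 − water fraction). The usual DNA limit of 50 ng/mg applies to dry tissue, and exceeding it may call for a nuclease step. Finally, a scaffold extract must pass a cytotoxicity test before any patch is seeded.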